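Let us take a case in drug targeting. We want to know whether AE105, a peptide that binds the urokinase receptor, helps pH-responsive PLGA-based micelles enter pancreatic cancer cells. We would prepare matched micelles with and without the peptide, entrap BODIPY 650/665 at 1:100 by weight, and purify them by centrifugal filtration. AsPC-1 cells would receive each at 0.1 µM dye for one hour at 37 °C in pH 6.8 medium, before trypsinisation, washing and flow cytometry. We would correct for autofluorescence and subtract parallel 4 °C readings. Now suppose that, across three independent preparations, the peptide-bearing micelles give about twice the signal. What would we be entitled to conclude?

Let's begin with what the cytometer sees, which is dye associated with each cell, and ask what besides uptake could double it in one arm.

Could lipid droplets do it? A lipophilic BODIPY may well settle in them once released. But we use the same cells for the same hour, so droplet capacity is the same in both arms. Droplets affect where dye ends up after entry, and give us no reason for twice as much to arrive with the peptide.

Could dye leave the micelles and enter by itself? Some might, and our 4 °C subtraction would not fully remove it, because transfer into membranes also slows in the cold. However, with matched cores, loading and dilution, that contribution should be similar in both arms, and a shared background pulls the ratio towards one. To create our result, a surface peptide would have to roughly double dye release, or the dye's brightness, in all three preparations. That is unlikely when the dye sits in the same core at the same loading and we dose equal amounts.

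Could we be counting micelles stuck outside? Here the arms really do differ, since only one is designed to bind the receptor, and cold binding need not equal warm binding. Still, trypsinisation and washing strip much of the protein-bound surface material, and the cold subtraction removes much of the remainder. What survives both is unlikely to equal the whole uptake signal of the control.

So we can conclude that AE105 increases uptake of these micelles by AsPC-1 cells, giving about twice the temperature-dependent dye delivery in one hour at pH 6.8. Binding to the urokinase receptor is the likeliest explanation. To claim that mechanism specifically, we would show that excess free AE105 or receptor knockdown removes the advantage, but the comparison already answers whether the peptide helps.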